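A faint band stays on the blot when cells receive the growth factor TGF-β plus LDN-193189, although this inhibitor erases the same signal when BMP triggers it. Possibly the inhibited receptor still hands its target to a neighbouring one.

Likewise, a plasmid meant for T7 polymerase can express protein in bacteria that have none, possibly using the host's polymerase. Both presumed zeros carry real activity.

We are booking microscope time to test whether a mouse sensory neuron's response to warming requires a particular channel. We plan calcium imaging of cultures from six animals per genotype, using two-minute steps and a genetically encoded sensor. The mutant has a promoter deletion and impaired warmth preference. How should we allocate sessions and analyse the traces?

The schedule rests on an unverified negative. If that baseline is high, replication only makes the wrong answer more precise.

- The promoter deletion matches the inhibitor or missing polymerase.
- Persisting calcium would match the band or unexpected protein.
- The risk is understating the channel's role.

In mice this needs checking. In the worm neuron AFD, however, the late CO2 rise is enhanced in promoter-mutant tax-2(p694) and absent in the null, for reasons not established. So reserve sessions for a coding null beside the promoter mutant. Define separate onset, sustained and recovery windows, since neither worm allele removes every phase. The worm null also dims gcy-8-driven sensors, so pilot your sensor's brightness and budget extra wild-type recordings at any longer exposure.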